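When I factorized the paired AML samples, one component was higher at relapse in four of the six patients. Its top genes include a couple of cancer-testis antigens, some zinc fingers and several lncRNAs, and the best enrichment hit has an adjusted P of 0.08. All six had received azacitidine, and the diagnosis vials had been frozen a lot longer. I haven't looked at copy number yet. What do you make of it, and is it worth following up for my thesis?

My best bet is an azacitidine footprint. Cancer-testis antigens, some zinc finger clusters and many lncRNAs are silenced by methylation and poorly covered by pathway databases, so the weak enrichment means little. It deserves a week or two, but four of six patients doesn't yet establish a relapse mechanism.

1. Check the genes' positions and run inferCNV or Numbat. Many zinc fingers cluster on chromosome 19 and many cancer-testis antigens on X, so a relapse subclone with a gain is the main alternative.
2. Check storage effects by plotting the score against quality metrics and freezer time. If these are single-cell data, a similar shift in T cells would argue against a blast-specific explanation.
3. Compare blasts of similar maturity within each patient, since higher blast content alone could raise the component.
4. Score an independent azacitidine response signature, look for endogenous retrovirus and interferon expression, and compare with time since the last dose.
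5. With single cells, compare gene coexpression and cell-cell similarity among high-scoring blasts against a coherent program and factors from shuffled data, at matched depth. Low values might mean variability rather than a shared state, since blasts derepressing different genes can land in one component.

If it survives those checks, test promoter methylation and look in public relapse cohorts treated with and without hypomethylating agents, where variability could recur with different genes. Samples from patients still responding would help separate exposure from resistance. I'd make it a thesis aim if it replicates, and otherwise keep it as a short observation.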